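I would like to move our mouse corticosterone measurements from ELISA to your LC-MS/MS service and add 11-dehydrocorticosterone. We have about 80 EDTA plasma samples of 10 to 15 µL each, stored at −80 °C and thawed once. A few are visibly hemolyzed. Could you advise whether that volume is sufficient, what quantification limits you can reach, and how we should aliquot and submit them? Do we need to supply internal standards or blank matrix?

A volume of 10 to 15 µL is usually enough for one extraction covering both steroids, but no repeat. Quantification limits around 0.5 to 1 ng/mL are typical, though we would need to confirm ours at your volume. That easily covers corticosterone, while basal 11-dehydrocorticosterone may be borderline, so I suggest first piloting pooled spare plasma.

One thaw is fine. Please don't thaw again to aliquot. Send the original tubes on dry ice, with a list of IDs, volumes, groups and hemolysis. Hemolyzed samples are usually measurable, but we should check them for ion suppression.

Labeled internal standards and stripped or surrogate matrix are normally supplied by the facility, although the 11-dehydrocorticosterone standard may need ordering. Expect lower values than by ELISA, and avoid combining results from the two methods.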